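Is the substance you measure still the one you prepared?

A three-part HIV vaccine protein survives well in warm buffer. Mixed with a carbomer-lecithin adjuvant, an additive that boosts immunity, it can lose all detectable antibody binding within days at body temperature. The cause is unknown.

A trifluoromethyl group, normally a durable part of a molecule, can occasionally become a carboxylic acid during weeks of crystal growth in wet ethanol. A chemist who trusts the original formula then fits the wrong compound to the X-ray data. In both cases, something trusted changes during an uneventful wait.

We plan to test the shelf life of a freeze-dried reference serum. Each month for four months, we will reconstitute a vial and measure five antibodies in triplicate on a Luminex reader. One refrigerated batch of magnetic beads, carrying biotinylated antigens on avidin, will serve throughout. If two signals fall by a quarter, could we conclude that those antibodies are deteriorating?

The measuring reagent is growing old alongside the thing being measured. Whenever both can change with time, a trend could belong to either. The cases match in pattern, though not necessarily in chemistry.

| Material | Wait | Mistaken assumption |
|---|---|---|
| Vaccine protein | Days in adjuvant | Binding sites persist |
| Fluorinated compound | Weeks in solvent | The formula still holds |
| Antigen on beads | Months at 4°C | Only the serum changes |

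We could not blame the serum. Refrigerated beads can drift, especially with biotinylated antigens, probably through protein instability. Unlike the vaccine protein's binding, their signals can rise as well as fall, so we might reject good serum or overlook real decay.

Coupled beads tolerate one freeze-thaw, so freeze single-run aliquots at −80°C immediately after loading and blocking. Use PBS at pH 7.4 with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. After 24 hours, compare thawed and refrigerated beads on serum dilutions, where the curves should overlap. Then thaw a new aliquot each month, and run control serum kept at −80°C beside the test vial.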